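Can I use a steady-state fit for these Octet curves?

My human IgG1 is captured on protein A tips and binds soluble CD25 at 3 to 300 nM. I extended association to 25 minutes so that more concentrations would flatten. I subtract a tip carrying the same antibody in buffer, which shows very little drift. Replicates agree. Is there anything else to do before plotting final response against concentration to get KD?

Yes, establish that the flat portions represent equilibrium. Antigen binding makes some antibodies detach from protein A more quickly. The signal then climbs, stalls while gain and loss cancel, and eventually sinks. You may have stopped during the stall. Your reference never meets CD25, so its stability cannot reassure you, and replicates would repeat the same error.

Run matched antibody loads in 300 nM CD25, a nonbinding protein and plain buffer, continuing well past flattening, for as long as two hours. Include CD25 against an antibody of different specificity. Overlay the raw data and look for a CD25-specific decline that outpaces the reference. It counts even if the trace stays above the reference throughout.

If you find one, repeat the titration with the IgG1 covalently bound to amine-reactive tips and fit that. Brief, dilute associations lessen the distortion, but may miss the equilibrium your fit requires. Even without an obvious decline, confirm that covalent tips give similar curves and constants before publishing. Success with another IgG1 does not clear this one.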